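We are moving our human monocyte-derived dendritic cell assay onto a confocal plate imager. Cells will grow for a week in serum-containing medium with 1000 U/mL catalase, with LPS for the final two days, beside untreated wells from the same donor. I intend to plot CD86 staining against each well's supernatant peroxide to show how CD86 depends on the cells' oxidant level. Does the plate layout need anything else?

Yes, it needs a reading inside the cells. This treatment cuts supernatant peroxide by about a third yet raises the intracellular oxidant signal about 60%, so your axis would rank the groups backward. Image CellROX in the wells whose medium you assay.

Those internal oxidants help keep CD86 low. Give treated and untreated wells vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium, and include a viability stain on day 7. Where a compound dims CellROX and raises CD86 in viable catalase-treated cells, report intracellular oxidants as a contributor.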